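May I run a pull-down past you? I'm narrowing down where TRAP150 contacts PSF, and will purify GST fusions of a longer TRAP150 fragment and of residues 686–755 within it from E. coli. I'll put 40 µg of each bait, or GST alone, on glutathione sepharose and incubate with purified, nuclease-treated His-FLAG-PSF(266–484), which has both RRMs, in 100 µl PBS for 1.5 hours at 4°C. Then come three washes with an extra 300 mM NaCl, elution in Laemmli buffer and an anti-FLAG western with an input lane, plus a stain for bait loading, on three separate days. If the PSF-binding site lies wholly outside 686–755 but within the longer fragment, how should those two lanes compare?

The longer fragment should give a clear FLAG band, while 686–755 should give little or none, looking like your GST-alone lane.

With purified proteins, capture depends on the bait carrying the binding site, and only the longer fragment would. I do wonder about GST, since at 26 kDa it makes up most of the short fusion, the fragment adding only about 8 kDa. Could it hold PSF by itself? If it did, you would see that in the GST-alone lane, and 40 µg of free GST supplies more moles of tag than 40 µg of either fusion. Washing at roughly 450 mM salt should also strip most weak sticking, and the nuclease treatment makes an RNA bridge unlikely. So the tag doesn't change my expectation.

Equal masses also put more molecules of the short bait on the beads than of the long one, so a blank lane wouldn't reflect too little bait, as your stain should confirm. Across the three days, expect PSF well above background only with the longer fragment.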